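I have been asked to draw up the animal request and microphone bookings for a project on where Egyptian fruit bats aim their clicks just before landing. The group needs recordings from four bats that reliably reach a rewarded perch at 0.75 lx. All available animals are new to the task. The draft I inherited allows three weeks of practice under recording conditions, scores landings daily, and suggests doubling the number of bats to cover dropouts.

Both the request and the bookings depend on how many bats qualify, and the starting illumination may largely decide that. If I begin at 0.75 lx, I should expect few or none to be ready within about a hundred trials each. Doubling the animals could simply double the failures. These bats seem to need a good view to learn a location, though they can return to it later in very little light.

So I will change the lighting first and budget for two stages. In the first, at around 28 lx, the bats find the food on the permanently placed perch and then practice from varied release points until they score 80% on two days in a row. In the second, I lower the lamps to 0.75 lx, preserve the layout, and wait for the same score. Microphone time follows that second pass.

I cannot promise a quick transfer, because support for this sequence is slim and comes from well-practiced bats. I will keep the bookings movable and revise the numbers after watching our first animals progress.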